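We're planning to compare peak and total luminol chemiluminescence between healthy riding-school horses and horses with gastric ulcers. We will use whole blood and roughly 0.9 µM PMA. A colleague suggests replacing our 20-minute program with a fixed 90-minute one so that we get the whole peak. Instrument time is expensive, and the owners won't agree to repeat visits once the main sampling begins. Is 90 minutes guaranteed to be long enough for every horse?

No. It is a sensible starting length, but you need to see each curve fall.

Your colleague is right to drop the 20-minute program. At this dose, blood from equine patients, mostly warmbloods with ulcers, peaks at around 50–60 minutes. Stopping at 20 would understate both your outcomes, and a group that was merely slower could look weaker.

For your healthy horses, though, that timing is only an estimate. It is also unclear whether the lag comes from the horse's cells or from conditions such as dose and warming, so your setup might shift it. Since long runs cost you a lot, check before the main sampling.

1. Get heparinized blood from three or four horses, covering both groups, and use it within 30 minutes.
2. For each tube, mix 90 µl of 10⁻⁴ M luminol with 10 µl of blood. Start with 10 µl of 10⁻⁵ M PMA, or with buffer for the control. These amounts work, but they aren't proven optima.
3. Add one tube per horse with tenfold more PMA, keeping the solvent concentration matched.
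4. Hold everything dark at 37.5 °C between readings, and read every 5 minutes for up to 120 minutes.
5. Find when the slowest curve at your intended dose is clearly falling, and set the window to include that point. If it is still climbing at the end, you need longer.
6. Look at the high-dose tubes. If they peak much earlier, each dose needs its own window, so don't apply their timing to the lower dose.

You can shorten the run if your own curves peak and fall sooner in both groups. Otherwise, program 90 minutes, leave the instrument free to run on, and extend any session in which the slowest horse has not yet turned downward.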